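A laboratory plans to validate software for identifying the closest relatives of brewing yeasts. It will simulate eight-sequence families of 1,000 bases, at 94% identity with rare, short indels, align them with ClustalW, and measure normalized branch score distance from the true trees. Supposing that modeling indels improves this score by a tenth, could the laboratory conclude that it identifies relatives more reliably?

The test measures one quantity to vouch for another, after a processing step that introduces errors. Such errors need not harm both quantities equally, so methods can rank differently on each.

Branch score reflects lengths, and a wrong but very short branch costs little. Identifying sister strains requires the right branching order. When ClustalW collapses unrelated bases into one column, the indel model fits a spurious history, which may change that order while leaving lengths broadly good. The laboratory could endorse the poorer identifier.

The conclusion would not follow. Despite 94% identity, ClustalW can leave the indel model slightly behind on topology while its branch-score advantage survives. Count correct topologies separately on the ClustalW alignments, both with indels modeled and with gaps as missing. Unless that count clearly favours the indel model, assign relatives with gaps as missing.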